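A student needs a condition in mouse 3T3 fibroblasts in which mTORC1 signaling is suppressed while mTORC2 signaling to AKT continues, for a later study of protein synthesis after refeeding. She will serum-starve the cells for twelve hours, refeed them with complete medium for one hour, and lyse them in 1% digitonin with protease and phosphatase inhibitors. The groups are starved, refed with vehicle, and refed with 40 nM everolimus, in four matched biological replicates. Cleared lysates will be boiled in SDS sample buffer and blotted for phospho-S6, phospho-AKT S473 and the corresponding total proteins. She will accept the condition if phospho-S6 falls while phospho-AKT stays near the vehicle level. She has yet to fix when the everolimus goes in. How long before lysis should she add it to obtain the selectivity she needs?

Everolimus owes much of its selectivity to timing. It binds FKBP12, and the pair inhibits mTORC1 within minutes. Assembled mTORC2 is resistant because the binding site is obstructed. Over many hours, however, the drug can capture newly made mTOR before it joins mTORC2, so that complex may dwindle as it turns over. A longer treatment therefore adds little suppression of S6 phosphorylation while increasing the risk of losing AKT S473 phosphorylation. Adding the drug at the beginning of the twelve-hour starvation would be convenient, but would invite that problem.

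Very late addition has a different weakness. Refeeding activates S6 kinase quickly, and once S6 is phosphorylated, phosphatases need time to clear the signal. Even if the final blot looked acceptable, the cells would have had a burst of mTORC1 activity, which could affect the later protein synthesis study. The drug should therefore be in place before the serum arrives. At 40 nM, half an hour should be ample.

Could a short exposure still disturb AKT? S6 kinase normally restrains signaling upstream of AKT, so inhibiting it can raise phospho-AKT. We would expect a modest rise at most against the strong stimulus of refeeding, and her vehicle group will show its size. With long exposure, this rise could mask a partial loss of mTORC2, which is another reason to keep treatment brief.

The lysis conditions might also catch your eye, since detergents differ in how well they preserve mTOR complexes. That matters when isolating the complexes, but she is measuring phosphates added in living cells, protected by inhibitors and read after denaturation. Digitonin is no obstacle here. Her starved group shows whether refeeding worked, and the total protein blots account for changes in abundance.

We can be fairly confident that a short pretreatment will meet her criteria. She should add everolimus 90 minutes before lysis, which is 30 minutes before refeeding, and include it at 40 nM in the refeeding medium.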